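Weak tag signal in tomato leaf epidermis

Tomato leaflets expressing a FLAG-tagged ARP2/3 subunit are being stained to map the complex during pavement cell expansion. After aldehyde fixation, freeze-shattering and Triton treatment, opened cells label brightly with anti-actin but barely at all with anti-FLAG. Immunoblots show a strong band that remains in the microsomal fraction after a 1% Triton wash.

The likely cause is extraction during staining, which detergent resistance in microsomes does not rule out. Tether the complex with the crosslinker MBS instead of trusting a gentler detergent such as saponin.

Incubate fresh pieces in PEM containing 0.05% Triton and 400 µM MBS for 20 minutes. Transfer them for one hour to the same buffer and detergent with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Wash, shatter and permeabilize with 0.1% Triton.

Evidence is limited, so verify the benefit in tomato against MBS-free and untagged samples at equal exposure.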